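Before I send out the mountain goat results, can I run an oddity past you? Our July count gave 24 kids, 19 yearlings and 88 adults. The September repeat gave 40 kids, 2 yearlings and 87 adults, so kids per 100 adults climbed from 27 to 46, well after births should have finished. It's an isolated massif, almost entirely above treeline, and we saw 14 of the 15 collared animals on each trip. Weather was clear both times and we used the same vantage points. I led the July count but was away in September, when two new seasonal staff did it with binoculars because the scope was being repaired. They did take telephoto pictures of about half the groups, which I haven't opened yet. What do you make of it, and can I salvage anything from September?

The September crew almost certainly recorded most yearlings as kids, which is easy for newcomers without a scope. Kids rose by 16 while yearlings fell by 17, and their combined total barely moved, from 43 to 42.

Open the photos and classify them before looking at the field sheets, then compare group by group. September kids have short faces and horn spikes well below ear length, while yearlings have longer muzzles and horns around ear length or more.

If the pictures are clear, report September age ratios from that subset, with its sample size. Otherwise, pool the classes, giving 48 young per 100 adults against July's 49. September's total of 129 and the collar resightings stand either way. Send out July's 27 kids per 100 adults as your productivity figure, and drop the 46.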